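# When the original effector still co-immunoprecipitates after a domain swap

When you swap the integrated domain of a plant NLR immune receptor to change its specificity, the original effector can still co-immunoprecipitate (co-IP) with the chimera. Judged by co-IP alone, a successful switch would then look incomplete, or like broadened recognition.

This happens with rice Pikm-1 transiently expressed in *Nicotiana benthamiana*, with the receptor as bait. When its integrated HMA domain is replaced with that of OsHIPP43, the chimera still pulls down the original effector, AVR-PikD. Yet AVR-PikD triggers no cell death with the chimera and the helper NLR Pikp-2, and shows no detectable binding to the purified replacement domain.

## Why it happens

A band need not mean recognition, because co-IP reports association with any part of the bait, directly or through other proteins. AVR-PikD does not need the integrated domain to associate: it comes down even when that domain is deleted. This does not show whether the contact is direct or specific. A weak contribution from the replacement domain also remains possible, since AVR-PikD interacts with OsHIPP43 in yeast two-hybrid assays.

## What to do

1. Build a domain-deleted receptor at the outset. For Pikm-1, fuse the CC domain directly to the NB-LRR domains.
2. Co-IP both effectors with the wild-type, chimeric and deleted receptors at matched inputs. Include an unrelated bait carrying the same tag.
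3. Compare the original effector's bands. A band with the unrelated bait indicates background sticking. Otherwise, similar bands with the chimera and the deletion mean that the rest of the receptor is enough. A stronger or sole band with the chimera points to the new domain, or to a misfolded deletion.
4. Score cell death for each effector with the helper, and read it alongside binding to the purified domain. Confirm that the original effector activates the wild-type receptor. Include a no-effector control: this chimera is autoactive with Pikm-2, so use Pikp-2.

## How far it reaches

AVR-Pia likewise associates with rice RGA5 lacking its HMA domain, without triggering a response. Still, don't assume that the old band persists with every receptor, replacement domain or effector, or with native expression in cereals. Check with the deletion control first.

## When co-IP is still right

A band gained through the swap can reflect real recognition. The new target, Pwl2, comes down with the chimera but not with wild-type Pikm-1, binds the purified replacement domain and triggers helper-dependent cell death.

## The decision

Don't reject a chimera because the old band persists. If the new effector activates it and the original does not, count the specificity as switched, and test disease resistance separately.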